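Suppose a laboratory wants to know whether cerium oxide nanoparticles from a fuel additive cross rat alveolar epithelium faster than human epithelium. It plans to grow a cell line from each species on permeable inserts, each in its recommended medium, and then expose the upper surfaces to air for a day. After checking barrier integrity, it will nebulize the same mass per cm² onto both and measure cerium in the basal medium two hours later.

Two lines grown in different media need not retain the same amount of liquid on their air-facing surfaces. Mouse MLE-12 can carry about 70 µm, while human A549 carries under 10 µm. An equal dose per cm² starts more dilute, and farther from the cells, in the deeper layer. This probably explains why 18 nm gold initially crosses MLE-12 more slowly. Whether cerium oxide behaves similarly has to be checked directly.

Just before exposure, pipette the surface liquid from about ten spare inserts per line and divide volume by area. Each 1 µL/cm² represents 10 µm, and readings below that are only upper bounds.

If the depths match, seek other explanations for any lag. If they differ, top up some inserts of the shallower line to match, and compare their two-hour transport with that of unaltered inserts. No change points toward the cells, their secretions or the insert coating. If the extra liquid slows transport, try equalizing depth. That correction is unproven, so confirm that it closes the gap, and withhold any claim about species until these checks are done.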